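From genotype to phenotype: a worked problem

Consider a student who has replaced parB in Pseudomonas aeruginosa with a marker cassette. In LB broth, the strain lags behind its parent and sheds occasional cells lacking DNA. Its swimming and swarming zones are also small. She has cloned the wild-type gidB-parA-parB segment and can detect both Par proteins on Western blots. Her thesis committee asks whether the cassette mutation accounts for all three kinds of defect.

Her strongest test is to rebuild the original chromosome. Plasmid copies can overproduce the proteins without rescuing. More surprisingly, integration by one crossover can yield apparently normal amounts while segregation and motility both stay faulty. Subtle imbalance may explain this, although the cause is unknown and the observation rests on a single allele and background.

She should therefore deliver the segment on a sacB suicide vector, isolate the integrant, and select excision on sucrose. PCR and sequencing must show that no vector, duplication or cassette remains.

She then compares parent, mutant, integrant and revertant in exponential LB cultures, counting at least 5,000 cells to support full rescue. A count of zero puts the 95% upper limit near 3/N for N cells. Growth, swimming, swarming, both protein levels and ParB foci are assessed individually.

A recovered revertant assigns the defects to the replaced region, while a defective one suggests mutations elsewhere. Neighboring genes remain a consideration. Because null mutants also lose ParA, she should additionally examine a partial deletion retaining ParB's first 90 residues, confirming that ParA survives.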